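A hasty reader of urine data would say that drinking raises certain metabolites. Concentrations are divided by osmolality to correct for dilution, so when water lowers osmolality, any signal that fails to dilute appears to increase. Only the divisor has changed.

Similar haste condemns cultures treated with the kinase inhibitor CHIR99021. The drug can deplete its target, GSK3β, by an unknown route, so a blot rule requiring constant total GSK3β fails properly treated batches. Both errors come from trusting a benchmark that the intervention shifts.

The same question arises when we prepare cells for T-cell assays.

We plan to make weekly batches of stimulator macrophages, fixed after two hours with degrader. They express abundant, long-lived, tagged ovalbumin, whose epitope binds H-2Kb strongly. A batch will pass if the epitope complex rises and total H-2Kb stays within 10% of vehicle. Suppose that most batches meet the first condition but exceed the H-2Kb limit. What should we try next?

Our rule rests on a benchmark downstream of the drug, and such a rule can punish success. Total H-2Kb is being used as total GSK3β was. Unlike osmolality it would move upward, so dividing by it would mask induction. Lowering the dose until batches pass could select the poorest stimulators.

Degrading one plentiful antigen can increase the presenting allotype as a whole, probably because peptide availability limits surface class I. Only one macrophage line supports this so far, so test it before changing the rule.

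1. Treat ovalbumin-expressing and parental cells with degrader or vehicle.
2. Stain the complex, H-2Kb and the non-presenting H-2Db, using allotype-specific antibodies.
3. If H-2Kb alone rises, and only in expressing cells, drop its limit.
4. Pass batches on increased background-subtracted complex, with steady H-2Db and unresponsive parental cells. Record H-2Kb separately.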